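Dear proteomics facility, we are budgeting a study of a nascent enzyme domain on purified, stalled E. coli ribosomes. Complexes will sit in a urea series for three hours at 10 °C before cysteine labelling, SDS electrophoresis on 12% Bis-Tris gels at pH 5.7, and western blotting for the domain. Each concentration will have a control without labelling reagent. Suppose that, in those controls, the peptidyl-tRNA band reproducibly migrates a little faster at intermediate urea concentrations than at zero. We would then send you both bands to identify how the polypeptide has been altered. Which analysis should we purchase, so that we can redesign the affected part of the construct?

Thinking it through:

The band contains a polypeptide joined to a tRNA, and the acidic gel preserves that linkage, so a change in either part could move it. The western blot shows only that the domain's epitope is still present.

Carbamylation is the obvious chemical suspect in urea, but three hours at 10 °C should produce little, and it would increase with concentration. Cysteine labelling cannot explain a shift in controls lacking reagent. Hydrolysis of the ester would remove the whole tRNA and cause a large jump to the free polypeptide position. Conformational differences should mostly disappear in SDS. Proteolysis of an unfolding domain remains possible, although it requires a contaminating protease and would have to remove an amino-terminal piece while sparing the epitope.

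The tRNA has a more natural route to damage. It is sheltered inside the intact ribosome, but urea loosens that structure and exposes it. Ribosomes from ordinary E. coli strains commonly carry RNase I, which is held largely inactive on the small subunit and becomes active when the particle is disrupted. Intermediate urea could thus expose the RNA while leaving a nuclease functional. Cleavage would leave the unchanged polypeptide attached to a shorter piece of tRNA, giving a slightly faster band. Recovery of the original band at high urea, where the nuclease may unfold, would fit this explanation. Peptide mapping would discard or overlook the RNA, and incidental differences in coverage could prompt a needless redesign.

The likeliest reading is therefore a trimmed tRNA, with less certainty about which nuclease is responsible. No proteomics analysis should be purchased yet. Instead, digest the zero and intermediate urea samples thoroughly with RNase A and blot them side by side on a gel that resolves the free domain. If they collapse to the same band, as expected, keep the construct and prepare ribosomes from a strain lacking RNase I. Only a persisting difference would justify mass spectrometry.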